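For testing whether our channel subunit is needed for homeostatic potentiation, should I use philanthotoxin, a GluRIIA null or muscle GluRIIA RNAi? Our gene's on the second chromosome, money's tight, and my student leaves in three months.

Use philanthotoxin. It works directly on your mutant without crosses, and one vial goes a long way. Apply 20 µM PhTx-433 to unstretched, semi-intact larvae for ten minutes, then record in about 0.4 mM calcium. Aim for 10 to 12 cells per group, covering mutant and wild type with and without toxin. Order now and freeze aliquots.

If compensation fails, repeat in voltage clamp at 1.5 mM calcium before calling the gene required, even if baseline release is normal. Some mutants fail at both concentrations, while others compensate fully at physiological calcium.

- The GluRIIA null is better for testing chronic compensation, but it's also on the second chromosome, so building a recombinant could take two of your three months.
- Muscle RNAi is the cheap fallback for chronic compensation or unavailable toxin. Third-chromosome driver and hairpin insertions avoid recombination with your gene, though knockdown varies. Start those crosses now.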